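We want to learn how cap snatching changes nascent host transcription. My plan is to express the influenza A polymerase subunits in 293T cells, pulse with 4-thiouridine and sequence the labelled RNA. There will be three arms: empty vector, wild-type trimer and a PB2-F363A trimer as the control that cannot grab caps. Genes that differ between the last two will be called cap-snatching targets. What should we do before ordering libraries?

Qualify the mutant first, because your whole gene list depends on it. In 293T cells, F363A costs at least one influenza A polymerase most of its association with serine-5-phosphorylated RNA polymerase II (Pol II), although the trimer forms normally. Without nucleoprotein or viral RNA, that trimer also moves about fourfold faster. If yours behaves likewise, your contrast will mix any effect of cap recognition with any effect of contacting the enzyme whose output you are sequencing.

First, add independent candidates. F404A resembles wild type in assembly, Pol II association and mobility in that same polymerase. H357A/E361A is also worth trying. In another background it assembles and replicates RNA while giving no cap-dependent reporter expression, though whether it holds Pol II normally remains open.

Second, transfect each PB2 with PA and affinity-tagged PB1, alongside wild type and a mock. Purify through PB1 at 42 h and blot for PB2 and serine-5-phosphorylated Pol II, comparing equal amounts of recovered PB1. The PB2 band tells you about assembly, and the Pol II band reveals the defect that an assembly check misses. Drop any candidate with a reduction in either.

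Third, confirm that the survivors have lost the intended function. Compare them with wild type in a direct cap-binding assay and a minigenome reporter. Do this even for F404A, which retains full reporter expression in at least one strain background despite its reported defect. A control that still snatches caps could give you an empty gene list and a false conclusion that snatching does nothing.

Finally, label and sequence empty vector, wild type and the qualified mutant in parallel, using independent transfections. Order the libraries once you have a mutant with normal PB2 and Pol II recovery and verified loss of cap binding and cap-dependent transcription.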